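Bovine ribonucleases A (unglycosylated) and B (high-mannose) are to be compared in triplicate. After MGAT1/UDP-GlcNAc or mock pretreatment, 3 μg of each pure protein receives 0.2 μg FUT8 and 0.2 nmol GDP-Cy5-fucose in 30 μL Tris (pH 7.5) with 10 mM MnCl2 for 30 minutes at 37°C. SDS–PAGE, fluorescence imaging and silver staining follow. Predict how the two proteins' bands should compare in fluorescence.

The pattern follows from what FUT8 needs in an acceptor. It adds fucose to the innermost GlcNAc of an N-glycan and strongly prefers a GlcNAc on the α1,3-mannose arm. RNase A has no glycan. RNase B carries Man5 to Man9 at a single site, and these are poor substrates as they stand. MGAT1 adds the required GlcNAc to Man5, which is a major glycoform, so pretreatment makes a substantial fraction of RNase B available for labelling.

I did consider whether the bulky Cy5 could send label to the wrong places. It may slow transfer, but it sits on the donor, while acceptor choice depends on separate contacts with the glycan core and arm. To spoil the comparison, it would have to make FUT8 accept bare polypeptide or largely lose its preference for the added GlcNAc. Neither is likely, and your RNase A and mock lanes would reveal it. Donor that merely sticks to these basic proteins should separate from them in SDS.

The other question is whether enough product forms in 30 minutes. Three micrograms of RNase B is about 200 pmol, of which roughly a third to a half is Man5, against 200 pmol of donor at about 7 µM. Labelling even a few per cent of that fraction gives picomoles of Cy5, which is readily imaged, so incomplete conversion should affect brightness without changing the pattern.

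Expect a clear fluorescent band for MGAT1-pretreated RNase B, at roughly 15–18 kDa, and little or none for mock-treated RNase B. RNase A should be dark after either pretreatment. Silver staining should show comparable amounts of protein throughout, with RNase A running slightly faster, near 14 kDa. The fluorescence will represent the MGAT1-converted Man5 fraction of RNase B, with the larger glycoforms remaining essentially unlabelled.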